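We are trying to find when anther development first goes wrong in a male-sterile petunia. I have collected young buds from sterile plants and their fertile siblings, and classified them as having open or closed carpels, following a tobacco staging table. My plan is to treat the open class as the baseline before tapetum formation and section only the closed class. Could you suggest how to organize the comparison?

Section the open class too, because the first defect could lie there. In tobacco, carpel closure is slow enough that the inner tapetum precedes it by around two days under short days. That estimate has a narrow basis and may not hold for petunia, so establish the order in your fertile siblings.

1. Give each bud separate scores for its carpels, inner tapetum and outer tapetum. Judge fusion in sections, where you can see whether two epidermises remain.

2. Record pistil length, measuring from sections when it is under 3 mm.

3. Plot each score against length for the fertile plants, retaining buds that contradict the table. If open carpels occur both with and without a tapetum, abandon them as your baseline criterion.

4. Compare sterile and fertile anthers at matching pistil lengths, starting below the length at which the fertile tapetum first appears. Check that pistils grow similarly in both genotypes, since otherwise equal lengths will represent different ages.

The smallest length with a consistent anatomical difference marks the earliest defect you can detect.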